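A strong gel band can be misread as proof that the proteins SpyCatcher and SpyTag had bonded by the time they were sampled. Leftover partners can apparently keep joining in storage, even after boiling, possibly because SpyCatcher refolds. More generally, a tube that has been set aside may still be changing, so samples of different ages make unfair comparisons. Please consider this when booking sugar analysis for a plan like the following.

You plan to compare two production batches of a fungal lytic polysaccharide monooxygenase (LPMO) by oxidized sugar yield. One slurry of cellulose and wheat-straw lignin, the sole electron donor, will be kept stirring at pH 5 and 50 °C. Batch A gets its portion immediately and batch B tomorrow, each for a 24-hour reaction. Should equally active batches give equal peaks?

The portions differ in age, and a shared stock guarantees nothing if it changes as it stands. Your slurry is the counterpart of the stored gel sample, although the error runs the other way. A day's warm holding of lignin with cellulose can depress the later yield, even with nothing removed. Nobody knows why, but batch B could wrongly fail.

We advise weighing dry lignin for each tube and adding cellulose, buffer and enzyme together, without prior soaking or washing. Not every laboratory sees the loss, so test held against fresh slurry in replicate, using one enzyme batch and equal reaction times. Share a stock across days only if the ratio of blank-corrected peak areas, held over fresh, is close to one.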